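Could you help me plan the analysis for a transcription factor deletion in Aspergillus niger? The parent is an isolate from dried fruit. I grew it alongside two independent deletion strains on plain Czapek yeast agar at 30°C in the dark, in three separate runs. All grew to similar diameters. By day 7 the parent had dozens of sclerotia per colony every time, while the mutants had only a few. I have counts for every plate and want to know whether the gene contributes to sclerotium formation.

Counts like these arise when a fungus forms sclerotia readily on the medium provided and a mutation reduces that output. They become uninformative when the parent makes none, as the common laboratory strain of A. niger does on ordinary agar. A defective mutant then looks normal, and you need inducing plates, such as malt extract agar with 1% Triton X-100. Your parent makes dozens per colony in every run, so a loss is already visible and your present medium will do.

For each plate, divide the sclerotia on well-separated colonies by the number of those colonies. Average the plates for each strain within a run, and compare each mutant with the parent from that run. Treat the three runs as your replicates, and show colony density and diameter beside the counts. Look again around day 14 to see whether the mutants catch up.

A consistent reduction in both normally growing deletion strains supports a role for the gene under these conditions. Restoring the gene would strengthen that conclusion.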